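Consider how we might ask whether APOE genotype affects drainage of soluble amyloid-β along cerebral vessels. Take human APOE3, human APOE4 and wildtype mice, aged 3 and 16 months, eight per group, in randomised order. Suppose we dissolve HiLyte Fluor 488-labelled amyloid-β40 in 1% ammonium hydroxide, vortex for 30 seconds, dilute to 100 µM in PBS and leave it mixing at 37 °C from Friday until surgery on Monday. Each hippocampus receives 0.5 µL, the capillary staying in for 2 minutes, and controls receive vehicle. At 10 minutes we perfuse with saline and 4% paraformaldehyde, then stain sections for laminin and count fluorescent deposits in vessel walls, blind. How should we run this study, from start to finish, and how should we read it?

Amyloid-β40 stays soluble when kept cold, dilute or alkaline, but assembles into fibrils at neutral pH, especially when warm and agitated. Could ours aggregate before injection? Three days of mixing at 100 µM and 37 °C is essentially a fibril preparation, so we should expect much of it to do so. Fibrils are too large to follow the soluble drainage route and will mostly lodge near the needle track. Although every genotype receives the same material, our counts would reflect trapped clumps and an unknown soluble remainder.

We should therefore freeze single-use alkaline aliquots, dilute each into cold PBS just before surgery, spin out aggregates, and check concentration and, by size exclusion, solubility. We then inject slowly in randomised order, perfuse at 10 minutes, stain for laminin and count blind at matched distances from the track, using vehicle controls for background. Taking each mouse as one observation, we test genotype, age and their interaction. With fresh peptide, more deposits per vessel would indicate greater retention, consistent with impaired drainage.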